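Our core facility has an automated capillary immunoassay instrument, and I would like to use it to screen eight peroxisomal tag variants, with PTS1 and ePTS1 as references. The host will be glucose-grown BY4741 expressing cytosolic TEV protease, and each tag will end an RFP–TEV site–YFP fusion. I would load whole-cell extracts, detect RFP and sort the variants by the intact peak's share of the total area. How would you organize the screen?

I would organize it around confocal images. Your instrument measures the same thing as a western, namely cleavage in pooled cell contents. Westerns of this yeast reporter cannot tell PTS1 from ePTS1, despite an approximately tenfold difference in peroxisomal RFP enrichment at high protease. Whether capillaries do better is unproven. Extra precision could help if the blot is merely insensitive, but might not if cutting continues after import.

Give all ten strains the same pTDH3-driven protease, and prepare protease-free partners. Dilute overnight cultures 1:50 into selective synthetic medium with 2% glucose, allow six hours at 30 °C, and image them alive at 100×.

Score each variant by B, its average RFP intensity in peroxisomes over its average in cytosol. Check that ePTS1 scores far above PTS1. For an approximate imported share, use 0.0085B/(0.0085B + 0.9915), which assumes that peroxisomes occupy 0.85% of the cell.

Imaging may not resolve near neighbors, so settle those with a protease-free assay such as VioE sequestration. Use the capillaries to verify cleavage, and advance the variants with the highest B.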